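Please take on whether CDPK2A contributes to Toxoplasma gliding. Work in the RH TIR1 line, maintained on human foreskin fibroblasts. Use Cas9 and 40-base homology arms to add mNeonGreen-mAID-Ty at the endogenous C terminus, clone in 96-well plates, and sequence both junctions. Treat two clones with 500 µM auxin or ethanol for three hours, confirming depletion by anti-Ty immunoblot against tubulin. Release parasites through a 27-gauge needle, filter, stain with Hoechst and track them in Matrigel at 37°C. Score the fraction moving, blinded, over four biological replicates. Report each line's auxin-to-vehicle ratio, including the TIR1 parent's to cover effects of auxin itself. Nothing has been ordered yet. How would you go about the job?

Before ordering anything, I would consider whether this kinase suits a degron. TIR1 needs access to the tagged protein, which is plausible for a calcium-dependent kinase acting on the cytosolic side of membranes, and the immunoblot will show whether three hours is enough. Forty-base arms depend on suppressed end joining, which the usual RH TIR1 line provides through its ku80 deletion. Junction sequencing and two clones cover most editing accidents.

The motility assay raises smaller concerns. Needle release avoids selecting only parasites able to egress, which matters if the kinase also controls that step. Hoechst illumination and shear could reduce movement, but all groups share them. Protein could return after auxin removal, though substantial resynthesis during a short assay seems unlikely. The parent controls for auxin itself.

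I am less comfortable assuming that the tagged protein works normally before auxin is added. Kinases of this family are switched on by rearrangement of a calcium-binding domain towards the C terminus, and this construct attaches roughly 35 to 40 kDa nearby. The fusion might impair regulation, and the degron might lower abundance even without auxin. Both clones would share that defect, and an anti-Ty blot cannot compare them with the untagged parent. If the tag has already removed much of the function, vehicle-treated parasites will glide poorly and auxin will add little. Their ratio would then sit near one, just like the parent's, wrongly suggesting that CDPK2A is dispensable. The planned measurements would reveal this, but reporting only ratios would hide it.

Can I lower that risk before the line exists? A poor baseline would only tell me, weeks from now, that I need to start again. Most of the added bulk is mNeonGreen, and I cannot find a step that depends on it. Depletion is read by anti-Ty blot, parasites are followed by Hoechst, and clones can be screened by junction PCR. Fluorescence would make screening easier, but that is a small gain against a possible false negative. If gliding needs most of the kinase's normal activity, even partial interference could erase the difference between auxin and vehicle while the blot shows excellent depletion. I cannot know that size would be the cause of any impairment, but it is the part I can reduce at almost no cost.

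I would therefore leave out mNeonGreen and order a linker-mAID-Ty template, keeping the three-hour treatment and four blinded replicates. A short tag is not guaranteed harmless, so I would also confirm that vehicle-treated clones move about as often as the parent before trusting their ratios.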